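This method is for detecting different targets with Cas12b and thermostable Cas13a in one tube, alongside LAMP and T7 transcription. The usual design assumes that Cas12b cuts only DNA reporters. However, with AapCas12b and TccCas13a at 56 °C, the Cas12b target alone can light both channels, giving a false positive that persists with clean reagents. Results differ between labs for unknown reasons, and this pair can also work without apparent interference.

The stray signal arises because activated AapCas12b itself cuts many RNA reporters, including the mixed-base one used with TccCas13a. It spares poly(U). Purified BrCas12b and eBrCas12b also cut RNA reporters.

Check first by running your complete mixture with each target alone at 1 ng/µL, against a no-target reaction. If the Cas12b target lights the RNA channel, repeat without Cas13a. A persisting signal implicates Cas12b, whereas a vanishing one points to contamination or Cas13a cross-activation.

If Cas12b is responsible, use AapCas12b with a poly(T) DNA reporter and HheCas13a with a poly(U) RNA reporter. Each enzyme then cuts only its own reporter. HheCas13a can fail to give a usable one-pot signal, so screen primers and guides, verify its signal, and repeat the check.

One way to add a third channel despite the crosstalk is to use TccCas13a and the mixed-base reporter for an internal control. Cas12b still lights this channel, so the control is readable only in Cas12b-negative samples, and the Cas12b target must itself count as evidence of a valid sample. TccCas13a also cuts poly(U), so lower that reporter's concentration to reduce the leak.

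One working recipe uses 80 nM of each enzyme–guide complex, 4 µM poly(T), 1 µM poly(U) and 2 µM mixed-base reporter at 56 °C, for one hour with synthetic DNA or two hours with 10 ng of cellular DNA.

This layout works at 56 °C with synthetic and purified cellular DNA. Repeat the check whenever you change the temperature, buffer or Cas12 enzyme. Validate crude samples, and trace targets against a large excess of Cas12b target, before relying on either.

Keep the usual design when detection reactions are physically separate or each target lights only its own channel. By default, run the check first, and switch to HheCas13a with poly(U) if Cas12b cuts your RNA reporter.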